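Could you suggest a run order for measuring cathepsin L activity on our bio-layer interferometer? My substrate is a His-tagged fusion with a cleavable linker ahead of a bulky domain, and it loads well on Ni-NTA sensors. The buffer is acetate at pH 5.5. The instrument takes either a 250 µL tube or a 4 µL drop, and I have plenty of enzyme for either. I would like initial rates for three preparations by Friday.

Run both the last wash and the digestion in 4 µL drops. At pH 5.5 the tag grips nickel weakly, so a sensor in a tube sheds a few percent of its substrate each minute, which you would score as cleavage. In a drop, net loss essentially stops, probably because released protein rebinds. Cut fragments have no tag and still leave.

Use one buffer throughout, shaking at 2200 rpm:

1. Take a 30-second tube baseline.
2. Saturate the sensor in a drop, trying 14 µM substrate for 60 seconds.
3. Wash in a tube for 60 seconds, moving on even though the signal is falling.
4. Wash in a fresh drop for 30 seconds. Expect a level trace once the transfer shift settles.
5. Replace that drop with 4 µL of enzyme.

Fit the linear stretch from about 2 to 10 seconds and report −Δsignal/Δtime, less any drop blank. Compare preparations at equal loading, within the range where rate is proportional to enzyme. Drop stability has had limited testing, so first confirm that buffer and inactivated enzyme give nearly flat traces.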